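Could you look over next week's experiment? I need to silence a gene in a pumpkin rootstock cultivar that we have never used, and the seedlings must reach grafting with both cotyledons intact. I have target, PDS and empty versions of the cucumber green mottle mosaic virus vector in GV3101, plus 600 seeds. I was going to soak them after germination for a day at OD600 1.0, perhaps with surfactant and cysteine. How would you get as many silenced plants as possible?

Lower the OD600 to about 0.4 before changing anything else. A density suited to leaf infiltration can leave you with severalfold fewer silenced seedlings when exposure lasts all day.

Grow the cultures with antibiotics for roughly 24 hours at 28°C, then transfer the cells into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. For 200 mL, divide 80 by the stock OD600 to get the millilitres of stock, and top up with buffer. Immerse the germinated seeds for a day and plant them. Skip the surfactant, cysteine and any vacuum for now, as immersion alone can be sufficient.

Pumpkin can be silenced at 0.4, but its best density is unknown. Spend part of your seed on replicated PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, all soaked equally long. Match each with empty vector to distinguish inoculation damage from silencing. Check survival and true-leaf bleaching from two to three weeks onward, and adopt the density yielding the most graftable silenced plants per seed. Finally, verify your target's knockdown by RT-qPCR in the relevant tissue at grafting age.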